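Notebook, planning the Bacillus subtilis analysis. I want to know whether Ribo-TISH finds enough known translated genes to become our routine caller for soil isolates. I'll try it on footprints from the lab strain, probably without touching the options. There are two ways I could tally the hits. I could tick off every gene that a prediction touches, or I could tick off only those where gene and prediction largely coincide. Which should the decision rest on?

I need them to largely coincide, because a touch says nothing about length. Default Ribo-TISH, reduced to the best call per start, often gives short nested fragments in E. coli, Listeria monocytogenes, Pseudomonas aeruginosa and Salmonella Typhimurium. There, a token overlap makes sensitivity look about ten times better than a strict rule does. For Bacillus, that's a risk I have to check.

I'll use the coding coordinates of my translated genes and ask for one same-strand call with 70% coverage in both directions:

`bedtools intersect -u -s -f 0.7 -r -a genes.bed -b predictions.bed | wc -l`

Dividing by the gene total gives sensitivity. Then I'll rerun at 0.01 and 0.9. If the count collapses between 0.01 and 0.7, I'll browse some of the genes that dropped out. Little internal calls would mean truncation, whereas neighboring or oversized ones would mean another sort of mismatch.

Could I just match stops instead? No, even a tiny in-frame piece shares its gene's stop. I'll judge the caller on the 70% figure.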